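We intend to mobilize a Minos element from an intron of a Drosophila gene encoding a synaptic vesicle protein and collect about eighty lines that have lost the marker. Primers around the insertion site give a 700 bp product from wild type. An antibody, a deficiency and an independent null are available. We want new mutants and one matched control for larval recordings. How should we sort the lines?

Check protein in your intended control, whatever its band size. A 700 bp band reports only on that stretch, whereas protein production depends on much more. Complete Minos excisions can lack detectable protein without any coding change, so the band cannot establish function. Therefore stain homozygotes beside wild type and the null. Cross reproducibly weak lines to the deficiency and null, keeping those that fail to complement as mutants. Staining everything is not a proven better first screen, so do it if it is easy or PCR yields no alleles.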